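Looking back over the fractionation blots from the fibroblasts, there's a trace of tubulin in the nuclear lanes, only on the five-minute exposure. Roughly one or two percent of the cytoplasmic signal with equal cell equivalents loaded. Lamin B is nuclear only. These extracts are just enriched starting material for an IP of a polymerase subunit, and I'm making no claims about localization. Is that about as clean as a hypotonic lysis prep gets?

Yes, that's about as clean as hypotonic lysis gets. One or two percent tubulin, visible only on a long exposure, is normal carryover, especially from fibroblasts, whose cytoskeleton tends to cling to nuclei. Lamin B staying nuclear is reassuring too.

For IP starting material, extra washes would mostly cost you yield, so go ahead with the extracts as they are.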